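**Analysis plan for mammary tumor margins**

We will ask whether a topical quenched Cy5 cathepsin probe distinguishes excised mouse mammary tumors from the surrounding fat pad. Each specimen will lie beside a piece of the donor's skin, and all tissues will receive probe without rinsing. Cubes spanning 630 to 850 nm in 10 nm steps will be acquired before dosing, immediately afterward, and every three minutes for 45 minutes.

**References.** We will model two probe states, because residual emission from intact probe would otherwise inflate apparent activation in fat and weaken contrast. Baseline subtraction alone cannot follow that emission as liquid gathers or drains. The intact spectrum will come from skin immediately after dosing, and the activated spectrum from tumor at maximum activation. Both will have their matching autofluorescence subtracted. Each pre-dose cube will supply tissue and stage spectra, and settings will remain constant.

**Outcome.** Nonnegative least squares will fit the fixed model I = a·Activated + u·Intact + b·Tissue + s·Stage. The outcome at each time will be the regional sum of a, less its pre-dose value, divided by treated area and by volume where doses differ.

**Acceptance.** The peak-normalized probe spectra must differ beyond replicate variation, their weights must not trade erratically, and activated signal must stay low on skin. Otherwise, we will use one dye spectrum with baseline subtraction. Inhibitor-treated specimens will test enzyme dependence in either case.

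**Sensitivity.** Because the advantage over simple subtraction is unproven, we will also report contrast with the intact component omitted.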